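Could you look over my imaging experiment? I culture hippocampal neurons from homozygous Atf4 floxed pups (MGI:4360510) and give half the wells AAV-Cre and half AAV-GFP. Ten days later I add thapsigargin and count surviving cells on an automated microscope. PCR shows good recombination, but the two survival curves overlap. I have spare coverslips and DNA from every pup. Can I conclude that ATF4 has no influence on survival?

Not yet, because both sets of wells probably lack ATF4. That allele reportedly acts as a null without Cre, since its loxP cassette disrupts the first splice donor. Evidence is limited to one colony, so check yours.

Sequence the insertion junctions. Then treat Cre-free homozygous neurons and wild-type littermate neurons with thapsigargin, and blot for ATF4. Divide the homozygote signal by the wild-type signal, both corrected for background and loading. If wild types induce and the ratio is near zero, Cre had nothing to remove. Switch to knockdown or a validated allele.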